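A marker validated on a limited range of cells can select quite different ones elsewhere.

In blood, helper T cells carrying both CD25 and CD127 are mostly conventional cells. In breast tumours they can resemble regulatory T cells, possibly because they are converting. Applying the blood rule can exaggerate how many clones the two lineages share.

When rat fat stromal cells are reprogrammed toward myelin-forming cells, the marker O4 seems to announce success. However, the factor Sox10 induces it without full conversion, so counting O4 flatters incomplete recipes. Both rules put unlike cells under one name.

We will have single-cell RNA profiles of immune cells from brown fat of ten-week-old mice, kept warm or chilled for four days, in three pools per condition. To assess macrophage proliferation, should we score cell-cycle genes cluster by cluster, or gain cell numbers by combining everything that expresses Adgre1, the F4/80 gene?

Combining cells by one gene in an altered tissue risks giving one population another's properties.

- **The rule:** Adgre1 matches CD25 with CD127, or O4.
- **The extra cells:** Monocyte-derived dendritic cells match the regulatory-like or incompletely converted cells, though no conversion is implied.
- **The inflated result:** Macrophage proliferation matches clone sharing or reprogramming success.

Score the clusters separately. In cold brown fat, dendritic cells probably supply most of the cycling signal, so a rise among Adgre1-positive cells need not involve macrophages. Overlay Mki67, Top2a and Birc5 on monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Because transcripts are indirect evidence, confirm any claim with a two-hour EdU pulse, measured with dendritic cells excluded.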